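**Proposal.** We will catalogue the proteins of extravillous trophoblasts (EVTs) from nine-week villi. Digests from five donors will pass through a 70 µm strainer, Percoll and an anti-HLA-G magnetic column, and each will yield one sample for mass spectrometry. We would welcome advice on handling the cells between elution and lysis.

**Review.** Cell identity here rests on a single antibody applied to mixed tissue. Markers often extend beyond the lineage they are known for. Anti-CD4, given to remove helper T cells, can itself slow a mouse myeloma, probably because the tumor carries CD4 too.

Your unintended target would be the syncytiotrophoblast covering the villi, whose hormones would enter the catalogue as EVT products. Its multinucleated fragments stain weakly for HLA-G and accompany EVTs through all three steps, whether by binding or trapping.

Please separate them by size before lysis. Elute in about 1 mL of cold buffer and inspect a Hoechst-stained aliquot under the microscope. Spread the remainder thinly and pipette out the fragments, which measure roughly 25–80 µm, leaving the smaller mononucleated cells. Recount, aiming for no fragments among 600 objects, then wash and lyse.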